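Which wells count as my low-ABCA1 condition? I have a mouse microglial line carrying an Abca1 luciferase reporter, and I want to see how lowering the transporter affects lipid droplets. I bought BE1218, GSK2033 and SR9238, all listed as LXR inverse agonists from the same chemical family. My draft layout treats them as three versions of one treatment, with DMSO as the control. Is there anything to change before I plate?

BE1218 stands out, because it can partially activate an astrocytoma ABCA1 reporter that its two relatives suppress. A shared label and scaffold do not establish direction, and the limited evidence may not transfer to microglia. Run concentration-response curves in your cells and medium with vehicle and T0901317. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. Only compounds that fall below zero by more than replicate error at your working concentration belong in the low group. Recruitment of the coactivator SRC1 to LXRβ can corroborate an activator, but let the cells decide.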